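RNA hairpins are meant to reveal a gene's role by silencing it. In fly neurons, however, even targetless hairpins can activate the energy sensor AMPK, possibly through the silencing machinery. Controls without hairpins make this look gene-specific.

Antibodies are meant to identify cell types. Mast cells in marrow cultures bind them indiscriminately, probably through their granules, and a control omitting the antibodies cannot expose the resulting miscounts.

Both controls leave out the reagent instead of disabling its specificity.

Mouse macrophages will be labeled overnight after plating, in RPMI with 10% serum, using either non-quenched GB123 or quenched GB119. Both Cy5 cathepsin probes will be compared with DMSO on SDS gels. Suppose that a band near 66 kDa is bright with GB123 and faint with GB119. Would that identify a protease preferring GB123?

The DMSO lane has the same gap.

- The warhead corresponds to the hairpin's target or the antibody's specificity.
- DMSO corresponds to omitting the reagent.
- The nonreactive amide GB125 corresponds to a targetless hairpin or irrelevant antibody.

You could thus mistake mere association for selective enzyme activity. Indeed, this pattern is expected of serum albumin. Non-quenched Cy5 probes label it without their warhead, and the signal inexplicably survives SDS-PAGE. GB119 stays dim, apparently because it keeps its quencher.

Run GB125 at the same dose, expecting another strong 66 kDa band. Add an hour's pretreatment with 50 µM JPM-OEt inhibitor, and score only bands that it suppresses and GB125 cannot label.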